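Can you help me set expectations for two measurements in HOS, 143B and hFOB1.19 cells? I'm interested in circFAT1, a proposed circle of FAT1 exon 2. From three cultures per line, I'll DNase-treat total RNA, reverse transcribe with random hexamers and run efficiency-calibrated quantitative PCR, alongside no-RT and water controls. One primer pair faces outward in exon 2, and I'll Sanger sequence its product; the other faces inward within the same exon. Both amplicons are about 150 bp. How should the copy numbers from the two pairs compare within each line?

The inward pair should give more copies in each line. It counts exon 2 in both linear FAT1 RNA and the circle, whereas the outward pair counts only molecules with a head-to-tail junction.

That junction could also come from trans-splicing or a transcribed exon duplication, and Sanger sequencing wouldn't distinguish these from a circle. Would that upset the comparison? Such molecules still contain the inward amplicon, generally twice per junction, so they cannot reverse the order. Genomic DNA itself is covered by your DNase treatment and no-RT controls. RNase R resistance would help establish circularity, but this prediction doesn't depend on it.

Expect inward copies to equal or exceed outward copies in HOS, 143B and hFOB1.19, approaching equality only if the circle dominates. With random priming, similar amplicon lengths and calibrated assays, the outward-to-inward ratio roughly estimates the junction-bearing share of exon 2 RNA, and the difference estimates ordinary linear transcripts. The size of that gap may vary between lines, but its direction should hold.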